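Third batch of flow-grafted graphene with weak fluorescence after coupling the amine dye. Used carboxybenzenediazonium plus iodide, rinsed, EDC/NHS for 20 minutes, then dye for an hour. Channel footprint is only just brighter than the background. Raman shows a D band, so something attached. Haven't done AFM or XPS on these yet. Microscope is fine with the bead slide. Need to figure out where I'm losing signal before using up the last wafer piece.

My best bet is that the graphene is quenching the dye. Energy transfer is very efficient within a few nanometres, so even a well coupled aryl film could look this dim. The beads only show that the microscope works, and the D band doesn't prove there are accessible acid groups. I'll keep the last piece back and test the existing samples, with these causes in mind.

1. Quenching is likeliest. I'll look for dye bands in Raman, using a laser near the dye's absorption, and compare inside and outside the footprint. Graphene suppresses fluorescence, which often makes those bands visible. XPS can also help if the dye contains a distinctive element, though nitrogen alone is ambiguous because azo links and EDC residues contribute. If dye is present, I need a long spacer or a different readout.

2. Coupling may be poor. The quickest test is to run the same reagents on carboxylated beads or glass, with and without EDC. If that is dim too, I'll use fresh EDC at about 50 mM with similar NHS in MES at pH 5 to 6, rinse briefly, and immediately add dye at pH 7.5 to 8.3 for two hours. Tris and glycine must stay out, as must acetate during activation.

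3. The film may be too sparse. An AFM step height at the footprint edge and a carboxyl signal in XPS will tell me. If there is little film, I'll graft for longer or raise the diazonium concentration. Slowing the flow can thin the film, probably because accumulating iodine traps the aryl radicals, so I'd try faster and slower flows on spare graphite before changing it.

4. Adsorbed dye may be raising the background, especially on exposed oxide. A thorough ethanol wash on an old sample should improve the contrast if so.

I'll do the Raman and the bead coupling first, since both fit into an afternoon. If they show dye on the film and working reagents, I'll accept Raman or XPS as my evidence, backed by a control without EDC. If I really need a fluorescence image, I'll try an amine PEG biotin linker and labelled streptavidin on an old sample before committing the last piece.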